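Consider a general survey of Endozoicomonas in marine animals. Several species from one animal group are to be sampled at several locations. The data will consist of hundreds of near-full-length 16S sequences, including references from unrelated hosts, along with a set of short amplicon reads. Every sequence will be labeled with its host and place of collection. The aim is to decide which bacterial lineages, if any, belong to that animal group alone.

Begin with what is sequenced. PCR samples gene copies, and one Endozoicomonas genome can hold divergent ones, so sequences could group by copy instead of by organism. Classify new and reference sequences by type, starting with diagnostic differences between copies from one genome or isolate. Keep the dominant type and count each host's losses. About a third of database sequences will go, not all necessarily paralogs. This is a precaution, with no established benefit.

Next, exclusivity can be tested only if other hosts are represented. Realign with their references, for example using sequences of at least 1,400 bases, MAFFT Q-INS-i, and Hahella and Zooshikella as outgroups.

An alignment becomes a tree through an inference method. Here, likelihood, parsimony and Bayesian trees disagree pairwise on about two-thirds of their splits, even with one copy type, and the cause is unknown. Any single tree therefore overstates the evidence. Infer all three from the same alignment, with GTR plus gamma for likelihood, 1,000 bootstraps for likelihood and parsimony, and a convergence check for the Bayesian run.

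Each internal branch splits the sequences in two. If two trees have a and b such splits and share s, their relative Robinson-Foulds distance is (a + b − 2s)/(a + b). Calculate it for each pair.

A claim that doesn't depend on your choice among these methods must rest on clades found in all three, which is their strict consensus. It will be largely unresolved, yet several host-specific clades survive. Whether they match genome trees remains open.

Short reads carry less information, so assign them afterward. Remove other copy types, then use a naive Bayesian classifier at 80% confidence. Unassigned reads may be other lineages or simply uninformative.

Finally, report a clade as specific to the host group when it survives the consensus and comes from that group alone, across several species and sites. Report one that doesn't survive as unresolved.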